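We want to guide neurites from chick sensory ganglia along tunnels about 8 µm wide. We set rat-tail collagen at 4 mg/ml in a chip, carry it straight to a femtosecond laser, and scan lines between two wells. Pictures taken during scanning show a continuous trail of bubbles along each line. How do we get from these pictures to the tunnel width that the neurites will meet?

A picture taken during writing shows collagen held apart by gas. That gas leaves within tens of seconds to two hours, after which only the network supports the wall. The lasting width is therefore the inflated width minus the recoil, and in newly set collagen the recoil can consume the entire opening. It follows that these pictures cannot give the width, and that the gel must be able to hold its shape before you scan it.

So cast on surfaces treated with aminosilane and then glutaraldehyde, and leave the set gel hydrated for about 24 hours. Find the cavitation dose at your working depth in gel of that age, and write the lines. Once the gas is gone, measure the width by confocal reflectance and pass 0.5 µm fluorescent beads through before adding ganglia.

Further crosslinking probably explains the benefit, but neither the mechanism nor the shortest useful delay is established. To try a shorter one, scan identical lines at several gel ages and take the earliest that reliably stays open and carries beads.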